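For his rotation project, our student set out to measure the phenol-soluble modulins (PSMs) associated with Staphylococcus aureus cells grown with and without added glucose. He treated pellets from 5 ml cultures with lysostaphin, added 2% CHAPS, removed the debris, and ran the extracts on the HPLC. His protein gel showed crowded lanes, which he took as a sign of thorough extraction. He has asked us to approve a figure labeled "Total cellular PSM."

Repeat the extraction on fresh, unbroken cells. Vortex each pellet in 300 µl of 6 M guanidine hydrochloride for 10 minutes, centrifuge for 5 minutes at about 20,000g, and prepare that supernatant for HPLC. Crowded gel lanes are false reassurance, because a cleared CHAPS lysate can contain more protein yet less PSM than a surface wash. Adsorption to discarded debris is a plausible but unproven cause, and a split pellet would show how much his strain loses. The present figure cannot claim a total. Label its replacement "Extractable surface PSM."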